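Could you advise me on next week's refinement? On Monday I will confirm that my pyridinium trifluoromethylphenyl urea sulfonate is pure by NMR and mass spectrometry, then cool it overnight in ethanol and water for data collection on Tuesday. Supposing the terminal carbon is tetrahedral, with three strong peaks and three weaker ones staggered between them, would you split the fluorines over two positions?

Yes, I would. I would question the group's identity after weeks in wet solvent, which is how a related carboxylate ends up with COOH in place of CF₃. Yours will be just one night from a clean analysis, and two staggered triplets on a tetrahedral carbon are what disordered CF₃ looks like. Put the stronger triplet in PART 1 and the weaker in PART 2, with occupancies x and 1 − x. Apply SADI to the C–F and F···F distances, add mild displacement restraints, and finish the structure with both orientations.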